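Calcium indicators are meant to report when neurons fire. In the mouse dentate gyrus, a memory region, strong expression of a slow, sensitive indicator also makes the neurons more excitable, and can cause seizures weeks later. The tool helps to create the activity that it records.

The fluorescent tag Lifeact shows the internal scaffolding of living yeast. In one misshapen mutant it can also partly repair cell shape, probably by changing how that scaffolding turns over. Controls then start out improved, which may hide a treatment's benefit. In each case, something introduced to permit observation changes the subject.

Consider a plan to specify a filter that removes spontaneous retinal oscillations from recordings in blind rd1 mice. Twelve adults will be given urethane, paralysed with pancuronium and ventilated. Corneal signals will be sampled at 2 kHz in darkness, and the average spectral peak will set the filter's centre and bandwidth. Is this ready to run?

Every animal carries drugs that circulate past the cells being measured. When all subjects are altered alike, their agreement offers no protection. The counterpart of the indicator and the tag turns out to be urethane, although no analogy could tell us how it errs. For reasons still unknown, it produces a tall peak at 7-8 Hz, only about 1 Hz wide. That handsome spectrum would yield a filter set too low and too narrow.

Researchers can omit a yeast tag, but these mice need an anaesthetic. Substitute ketamine/xylazine, at 87.5 and 10 mg/kg intraperitoneally, which gives a 10-15 Hz peak even with paralysis and ventilation. Since paralysis hides reflexes, establish a top-up schedule in unparalysed mice and monitor heart rate throughout. Expect to centre the filter near 11-13 Hz, with a bandwidth of at least 5 Hz, and keep it tunable, because the evidence is slim and excludes awake animals.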